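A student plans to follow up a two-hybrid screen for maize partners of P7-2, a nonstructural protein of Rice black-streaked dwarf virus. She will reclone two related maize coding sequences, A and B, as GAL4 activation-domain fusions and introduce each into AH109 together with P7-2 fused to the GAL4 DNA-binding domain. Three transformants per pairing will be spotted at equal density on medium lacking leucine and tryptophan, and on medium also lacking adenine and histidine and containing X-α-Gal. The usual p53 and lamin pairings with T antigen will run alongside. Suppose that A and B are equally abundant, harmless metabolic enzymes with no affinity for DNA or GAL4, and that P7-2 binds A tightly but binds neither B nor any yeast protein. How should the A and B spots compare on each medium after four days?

On medium lacking leucine and tryptophan, the A and B spots should grow about equally well. On medium also lacking adenine and histidine, all three A spots should grow and turn blue, while the B spots should show no real growth or colour beyond a faint film of the cells originally applied.

The first medium selects only for the two plasmids, which supply LEU2 and TRP1. Both pairings carry both plasmids, and neither maize enzyme harms the yeast, so this plate confirms that comparable numbers of viable cells were spotted.

The second medium requires GAL4 activity. The DNA-binding domain places P7-2 at the reporter promoters, and tight binding to A brings the activation domain there too. This switches on HIS3 and ADE2, allowing growth, and MEL1, whose secreted α-galactosidase converts X-α-Gal to a blue product. B binds neither P7-2, GAL4 nor DNA, so its activation domain is not recruited. Its relatedness to A does not alter that.

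One might wonder whether P7-2 could activate the reporters by itself, since no bait-plus-empty-vector pairing is listed. That would make both A and B grow blue. However, a self-activating bait works by recruiting the yeast transcription machinery, and P7-2 here binds no yeast protein, so it has no means of doing so. Slight HIS3 leakiness will not rescue B either, because the cells must also make their own adenine. The negative B spots will themselves show that the bait alone is insufficient.

The p53 and T antigen control should resemble A, growing on both media and turning blue on the second. The lamin and T antigen control should resemble B, growing only on the first.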